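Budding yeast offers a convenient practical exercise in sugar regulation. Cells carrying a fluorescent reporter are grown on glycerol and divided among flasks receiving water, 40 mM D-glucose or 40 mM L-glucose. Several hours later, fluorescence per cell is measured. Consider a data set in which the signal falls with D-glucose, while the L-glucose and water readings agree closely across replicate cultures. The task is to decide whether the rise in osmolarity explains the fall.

The customary comparison treats L-glucose as the osmotic control, which fails when both sugars alter the signal: L-glucose can itself mimic glucose, and equimolar sorbitol must then separate the explanations. In these cultures, however, L-glucose delivered the same osmotic load and changed nothing, so the customary comparison holds.

Subtract the L-glucose mean from the D-glucose mean, and report the difference with its confidence interval, alongside L-glucose minus water. Conclude that osmolarity is an unlikely cause and that the fall probably requires metabolism or stereospecific sensing of D-glucose.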